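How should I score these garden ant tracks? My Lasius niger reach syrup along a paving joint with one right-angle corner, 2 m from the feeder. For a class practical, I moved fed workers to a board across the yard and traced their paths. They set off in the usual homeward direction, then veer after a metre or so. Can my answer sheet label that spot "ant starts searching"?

Label it "reorientation" until you have checked where they go next. An ant from a cornered trail may be turning onto the bearing of the next stretch, even on a clean board in strange surroundings. Turning well short of 2 m does not exclude that.

Divide the tracings wherever direction changes by more than 60° for at least 20 cm. Measure each ant's second heading, θ, from its own turning point. Calculate r = √[(mean cos θ)² + (mean sin θ)²], then Rayleigh's Z = nr² for n ants.

If Z exceeds about 3, the headings cluster. See whether the mean's 95% confidence interval includes the corner-to-nest bearing, which would support retracing. Also compare the headings with the directions from each turn to the release spot and to where the nest would be had it moved with the ant. Repeat for later segments, and put your search label where headings scatter.

This behaviour is known from one harvester ant species, so yours may differ. Pool the class's tracings, because a handful can conceal a common direction.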